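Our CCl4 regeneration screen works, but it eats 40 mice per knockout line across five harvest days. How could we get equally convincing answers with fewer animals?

I'd screen each line at two harvests with five mice per genotype, which takes you from 40 animals to 20, and reserve the full time course for hits. Use 48 hours for necrosis and the rise in proliferation, and about 96 hours for repair, adjusting to the peaks in your existing control curves.

You can recover much of the missing information from the same mice:

- Take a small saphenous or tail bleed at 24 hours for ALT, within your approved blood volume limits. This helps separate reduced injury from altered regeneration.
- Give the late group BrdU in drinking water, typically 0.8 mg/mL and protected from light, from dosing until harvest. Cumulative labeling catches proliferation between harvests, while Ki67 shows who is still cycling. Injured mice drink less, so check intake or use repeated EdU injections.
- Score necrosis, HNF4α with proliferation markers, macrophages and αSMA blind on the same lobes, and freeze the rest.
- Stain Cyp2e1 in untreated surplus mice from each line, since reduced CCl4 activation can masquerade as a repair phenotype. A line can keep some staining yet escape injury, so check ALT and necrosis before spending more mice on its repair.

Before switching, subsample your completed screens to those two days and see whether you would have called the same hits. Use that variance to set group size, because five per group only detects large effects, roughly two standard deviations at a single time point. Analyzing both harvests together, with dosing batch as a block and early ALT as a covariate, can improve precision.

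If lines share a background and Cre driver, dose several together against one concurrent control pool containing littermates from each. Three lines would then need about 46 mice rather than 120, with eight controls per harvest. Keep separate littermate controls for mixed backgrounds.

The main thing you could miss is a late resolution defect, so add day 7 for fibrosis or macrophage candidates. Set your hit threshold beforehand, and confirm hits in an independent cohort.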